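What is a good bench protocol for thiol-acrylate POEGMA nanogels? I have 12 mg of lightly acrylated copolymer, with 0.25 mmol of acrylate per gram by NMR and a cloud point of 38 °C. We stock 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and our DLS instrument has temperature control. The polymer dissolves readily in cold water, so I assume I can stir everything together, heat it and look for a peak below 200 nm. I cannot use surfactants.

Heating everything in water is the natural choice, but it can give you that peak without effective crosslinking, and the particles then dissolve as they cool. The chains probably collapse away from the dissolved dithiol and amine. Adding dithiol afterward is unlikely to help. The important change is to combine all three ingredients in tetrahydrofuran (THF) and precipitate them together.

1. Calculate the dithiol as 0.5 × polymer mass × acrylate content. For you, 0.5 × 0.012 g × 0.25 mmol/g gives 1.5 µmol, or about 0.27 mg.
2. Bring 72 mL of deionized water to 70 °C in a fume hood. Avoid saline, since physiological salt levels can make the particles several times larger.
3. Dissolve your polymer in 24 mL of THF. Pipette in 0.27 mL of a 1 mg/mL solution of dithiol in THF, and finish with catalytic triethylamine.
4. Drip this into the hot water under vigorous stirring, starting promptly so that little reacts beforehand. Never seal the vessel, because the water is above THF's boiling point of 66 °C.
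5. Keep the dispersion at 70 °C for two hours. Expect the THF to take roughly an hour to evaporate.
6. Run DLS while the sample is hot, again at 20 °C and once more after reheating, noting intensity as well as size. Real nanogels expand in the cold and contract again. Uncrosslinked material loses nearly all its scattering when cold.
7. Should the particles disappear, remeasure the acrylate content and try other dithiol and catalyst amounts. Choose between conditions by cold survival.
8. Get cryogenic electron micrographs if you can, because one DLS peak may represent clusters of smaller particles.

Treat these quantities as a first attempt. They come from a single copolymer with acrylates on hydrophobic spacers, and the location of the reagents has been inferred rather than measured. Step 6 will tell you whether the procedure works for yours.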